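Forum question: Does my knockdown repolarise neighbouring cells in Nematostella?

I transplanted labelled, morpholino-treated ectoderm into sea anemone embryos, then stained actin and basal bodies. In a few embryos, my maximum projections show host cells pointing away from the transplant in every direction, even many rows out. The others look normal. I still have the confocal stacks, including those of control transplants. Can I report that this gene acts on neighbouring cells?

Best answer: First reslice every stack into side views, with basal bodies hidden, and score graft integration. Flag protrusions, rosettes and smooth borders ringed by elongated cells. In Clytia, such grafts can act as aboral poles and reorient distant cells without any candidate knockdown. Your occasional radial pattern fits this, and projections would hide the bulge.

Compare polarity only around flush, unflagged knockdown and control grafts, and report the flagged fraction for each. The evidence is limited and Nematostella may differ, so check whether your bulging controls also make poles.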